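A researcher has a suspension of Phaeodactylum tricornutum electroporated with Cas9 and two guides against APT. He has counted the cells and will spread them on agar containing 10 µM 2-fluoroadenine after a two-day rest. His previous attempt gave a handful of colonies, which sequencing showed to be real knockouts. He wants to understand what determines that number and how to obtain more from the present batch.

Let N be the number of cells plated, e the fraction lacking both functional APT alleles, and r the probability that such a cell forms a colony. If C colonies appear and a fraction f are confirmed knockouts, then C × f ≈ N × e × r. The yield is therefore Y = C × f / N ≈ e × r.

Once editing is over, e is fixed, so the agar should be chosen to raise r. Wild-type toxicity tests do not measure r, and the pathway does not reliably predict it. Both argue against adenine, which harms wild-type cells and whose salvage enzyme the knockouts lack. Nevertheless, for unknown reasons, adenine raises r substantially while f stays high.

He should therefore include 5 µg/ml adenine with the 10 µM 2-fluoroadenine in half-salinity L1 agar.

The gain is not well quantified, but he can measure it. Two halves of one transformation share e, so Y with adenine divided by Y without it estimates the ratio of their r values. He should count after two weeks or more, genotype both alleles, and confirm that guide-free controls stay clear on both media.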